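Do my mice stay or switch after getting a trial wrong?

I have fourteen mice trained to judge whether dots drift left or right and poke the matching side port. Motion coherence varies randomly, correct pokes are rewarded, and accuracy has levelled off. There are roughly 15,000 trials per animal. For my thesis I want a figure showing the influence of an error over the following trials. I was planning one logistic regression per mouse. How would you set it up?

A quick fit to every trial could tell you that mice repeat their mistakes when, while paying attention, they do the opposite. Mice sometimes abandon the dots and settle on one port, and in good performers those bouts supply a large share of errors. Dropping late trials misses bouts that end in recovery, so getting the same answer at several cutoffs is little reassurance. Session intercepts and smooth drift terms can miss them too.

Start with your regression as a diagnostic:

logit P(right) = session bias + signed coherence terms + Σ(a_k·correct_k + b_k·wrong_k).

Use seven lags, never crossing sessions. A past right poke is +1 and a left poke is −1, placed in the predictor matching its outcome, with zero in the other. Switching appears as negative b_k. If b_7 is about as positive as b_1, suspect a sustained side bias. Also graph the chance of repeating after one, two and three errors in succession. An upward slope suggests disengagement.

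Next comes the step your headline figure should depend on. Fit a GLM-HMM, a hidden Markov model containing one logistic choice rule per state, with coherence and bias as inputs. Run several initialisations for each of one to four states, allowing for separate left and right habits, and choose by likelihood on sessions excluded from fitting. Keep the pooled answer only if one state suffices and neither diagnostic is worrying.

Engaged states show sharp dependence on coherence and few mistakes with strong motion. Allocate trials whose posterior exceeds 0.8, checking other thresholds as well. Refit the history model to engaged and disengaged trials, each trial retaining its actual predecessors. Plot both curves alongside the pooled one, with intervals across mice. List error counts, as engaged errors may be sparse.

Finally, repeat both diagnostics on the engaged subset and build a null. Simulate mice that move between states without any history influence, then redo everything, including state fitting. Discarding repetitive stretches can fabricate switching, so your weights must beat that null. The sign flip has been seen in only one task, so don't choose states because they deliver it.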